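Seizures can begin weeks after a mouse's dentate gyrus receives a high viral dose of a slow calcium indicator. Installed to display neuronal firing, the protein makes these brain cells more excitable, possibly by buffering their calcium.

Similarly, a fluorescent histone used to follow the cell cycle can slow the multiplication of cultured human cells, perhaps by disturbing chromosome packing. In both cases, a label changes the activity that it was chosen to reveal.

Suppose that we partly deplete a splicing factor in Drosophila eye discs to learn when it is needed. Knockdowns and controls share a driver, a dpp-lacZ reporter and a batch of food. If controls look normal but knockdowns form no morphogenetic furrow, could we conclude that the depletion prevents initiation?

Every animal here is labelled, so any harm that needs both label and depletion will be blamed on depletion. The reporter corresponds to the indicator or histone, and furrow formation to firing or division. Here, however, labelled healthy tissue may give no warning. With partial depletion of the cell-cycle regulator APC/C, dpp-lacZ can convert poor progression into apparent initiation failure while sparing controls. For a splicing factor, that is a suspicion to test.

Compare driver alone, driver with reporter, driver with RNAi, and driver with both, at one temperature. Score furrow morphology and the neuronal marker Elav. If reporter-free knockdowns have posterior medial photoreceptors, initiation occurred. Name the defect from those discs, and measure their Dpp signaling with phospho-Mad staining.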